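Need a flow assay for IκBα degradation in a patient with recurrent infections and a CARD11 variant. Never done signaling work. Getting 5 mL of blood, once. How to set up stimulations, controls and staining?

Use PMA/ionomycin, which requires CARD11, with TNF as a CARD11-independent control. Rehearse on healthy blood first, titrating the IκBα antibody and checking that your surface clones tolerate methanol. Even PMA alone should shift essentially all healthy T and B cells by 30 minutes, though monocytes respond poorly. If many T cells stay bright, check the PMA, temperature and fixation.

Collect heparinized patient and healthy control blood together. Isolate PBMCs (expect roughly 5 million) and rest them for an hour at 37°C. Using 300,000 per tube, run duplicates of medium, PMA (50 ng/mL) plus ionomycin (1 µg/mL) for 15 and 30 minutes, and TNF (20 ng/mL) for 15. Freeze the remainder.

Fix in 2% formaldehyde for 10 minutes, wash, and add ice-cold 90% methanol for 30. Wash twice and stain for IκBα, CD3, CD4 and CD20 (cytoplasmic clone H1), including a control omitting IκBα.

Compare stimulated/unstimulated medians within T and B cell subsets. Impaired PMA responses with preserved T cell TNF responses support a defect, although normal degradation doesn't exclude one.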